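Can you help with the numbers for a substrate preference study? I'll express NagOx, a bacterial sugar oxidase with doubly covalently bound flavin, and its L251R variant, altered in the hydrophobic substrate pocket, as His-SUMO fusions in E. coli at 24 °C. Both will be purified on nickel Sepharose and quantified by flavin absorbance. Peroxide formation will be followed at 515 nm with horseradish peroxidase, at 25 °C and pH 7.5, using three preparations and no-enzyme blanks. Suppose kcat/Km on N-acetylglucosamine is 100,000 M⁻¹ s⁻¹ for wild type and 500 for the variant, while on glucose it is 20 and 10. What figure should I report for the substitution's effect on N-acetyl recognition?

I need to separate recognition of the N-acetyl group from a general loss of activity. The variant is 200-fold worse on N-acetylglucosamine but also twofold worse on glucose. Wild type prefers N-acetylglucosamine by 100,000/20, or 5,000-fold, whereas the variant prefers it by 500/10, or 50-fold.

Could the substitution reduce flavin attachment or the active fraction? Quantifying by flavin largely excludes apoprotein, and any remaining concentration error affects both sugars equally, so it cancels within each preference ratio.

I also wonder whether the assay can span these rates. Roughly, 1 µM variant with 10 mM glucose gives up to 6 µM peroxide per minute, which is readily measurable. Wild type at 10 nM with 0.1 mM N-acetylglucosamine gives a similar rate. Both consume little of the roughly 250 µM dissolved oxygen during an initial-rate measurement, and ordinary peroxidase excess will keep pace. Oxygen may limit the apparent kcat, but for the usual ping-pong oxidase mechanism it does not change kcat/Km for the sugar. Glucose need not saturate either, because the initial slope against concentration supplies that constant.

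I would report a 100-fold reduction in preference for N-acetylglucosamine over glucose, from 5,000 to 50. At 25 °C, RT ln(100) gives about 11.4 kJ/mol, or 2.7 kcal/mol, of lost transition-state discrimination for the 2-acetamido group relative to a hydroxyl. Give the 200-fold and twofold decreases alongside it, and describe the figure as a change in catalytic specificity, since kcat/Km includes both binding and chemistry.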